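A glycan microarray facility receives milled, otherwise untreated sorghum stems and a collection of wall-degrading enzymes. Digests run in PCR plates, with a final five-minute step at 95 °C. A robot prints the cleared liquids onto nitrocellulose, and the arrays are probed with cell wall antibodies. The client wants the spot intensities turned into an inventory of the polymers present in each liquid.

An inventory read straight from these spots could badly understate arabinogalactan and rhamnogalacturonan-I. To see why, follow the material to the printer.

Raw tissue releases an amount A into buffer, and the enzyme adds E. Heating leaves only a fraction f detectable, probably because protein-linked glycans precipitate. In the linear range, a digest spot therefore reports f × (A + E), and its control reports f × A. Their difference is still scaled by f, while their ratio cancels it, so neither reveals the loss. All of this precedes printing, which makes an array as vulnerable as an ELISA.

No dependable value of f is known, so delete the hot step. Ice the digests for five minutes, centrifuge at 4,000 × g for 15 minutes at 4 °C, and use low-binding 0.2 µm filters. Snap-freeze, store at −80 °C, and thaw on ice for printing.

To expose f, print replicate heated and unheated no-enzyme controls. Permit heat only for antibodies where they agree within replicate variation. Since cold spares the enzyme, also print substrate-spiked control liquid with and without enzyme to check for continued digestion.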